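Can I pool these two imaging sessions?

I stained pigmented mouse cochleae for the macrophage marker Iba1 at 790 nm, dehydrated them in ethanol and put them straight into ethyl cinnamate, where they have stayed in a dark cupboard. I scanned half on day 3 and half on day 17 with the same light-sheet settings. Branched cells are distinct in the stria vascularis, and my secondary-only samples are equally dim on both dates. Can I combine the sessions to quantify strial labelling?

**Best answer:** Yes, combine them. A fortnight's gap matters for cochleae held in dibenzyl ether, where one to two weeks can bring on false strial fluorescence at 647 and above all 790 nm, however well the dye lasts. Yours went directly into ethyl cinnamate and never met that solvent. Signal and background in your medium remain steady for several weeks, which agrees with your dim controls. Apply your normal background correction and one segmentation rule to both dates. Much longer storage is less certain, so recheck the controls if you rescan months later.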